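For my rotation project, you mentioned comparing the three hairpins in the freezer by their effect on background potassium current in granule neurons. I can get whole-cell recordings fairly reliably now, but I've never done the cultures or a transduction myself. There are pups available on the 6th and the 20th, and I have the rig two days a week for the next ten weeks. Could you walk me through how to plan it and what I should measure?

Plan backwards from recording 14 to 18 days after plating. Mouse cerebellar granule neurons take about two weeks to settle electrically, so a good hairpin can look inactive earlier. Use the 6th to learn the culture and find a virus dose, and the 20th for the first comparison. Request two more litters now, timed to your rig days, because you'll want three independent preps.

1. This week, check that the hairpins are packaged virus with a fluorescent marker and a non-targeting control. Plasmids need about two weeks for packaging. Arrange biosafety training and someone to supervise the dissection.
2. Use pups aged 5 to 7 days, plating about 250,000 cells per cm² on polylysine in the lab's medium. Keep its potassium constant, since it affects background current. Arrange feeding and spare coverslips to last 18 days.
3. Transduce the next day, trying multiplicities of 1, 3 and 10 in the pilot. Add about 5 µM AraC to limit glia, and skip polybrene, which harms neurons.
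4. Timing varies between protocols, so patch the pilot near days 10, 14 and 18, looking for stable resting properties and repetitive firing in controls without TTX. Then fix the window and record blinded, aiming for four or five cells per group per prep, with all four groups each day.
5. With a potassium internal and TTX in the bath, hold at −20 mV and ramp to −110 mV. Compare standing current at −20 mV divided by capacitance, and note resting potential and input resistance. A pH 6.4 bath isolates the TASK component.

Save sister wells for qPCR, and leave the last two weeks for repeats, plated by week seven. If time runs short, patch only the two hairpins with the best knockdown.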